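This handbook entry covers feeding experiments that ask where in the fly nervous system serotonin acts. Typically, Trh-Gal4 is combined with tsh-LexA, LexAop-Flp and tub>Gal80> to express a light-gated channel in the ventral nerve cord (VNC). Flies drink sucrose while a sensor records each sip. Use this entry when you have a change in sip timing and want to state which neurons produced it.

1. Image the tagged channel with serotonin co-staining in several flies of the behavioral genotype. Count lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) cells, because these brain neurons can remain labeled. SEL cells occupy the position of sugar-responsive neurons and could affect sipping, although this is unproven.

2. Include full-driver and tsh-Gal80 flies for comparison. Opposite effects do not establish a VNC origin, since a brain subset can oppose the whole population.

3. Test fed and day-starved flies, because hunger can change the outcome. Trigger titrated light on food contact to limit locomotor slowing, and include unlit siblings and lit genetic controls.

4. Score sip lengths and intervals separately, since they can change independently. Use Cohen's d for roughly normal data and Cliff's delta otherwise.

5. Attribute longer sips to the combined VNC, SEL and PLP population unless imaging excludes the brain cells, because light activates them all.

6. To narrow the claim, drive SEL selectively or remove brain expression. Name the VNC alone only when the effect persists with the brain confirmed clear.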